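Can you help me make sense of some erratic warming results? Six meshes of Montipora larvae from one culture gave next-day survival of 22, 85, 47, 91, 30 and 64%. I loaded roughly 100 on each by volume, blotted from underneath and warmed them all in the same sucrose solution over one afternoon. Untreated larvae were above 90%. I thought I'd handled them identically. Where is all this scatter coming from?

My best bet is differences in how much liquid stayed on each mesh and how the larvae were spread. Clumps and pooled cryoprotectant cool and warm more slowly, allowing ice to form, and blotting that looks identical can leave quite different amounts. Load fewer larvae, perhaps 30 to 50, in a single layer, and blot on fresh paper for a fixed time. Milkiness after cooling or whitening during warming points to ice, although a clear appearance doesn't exclude it.

The starting number is the next suspect. Montipora larvae float and gather, so equal volumes can hold very different numbers. If you divided by an assumed 100, that could explain much of the spread. Photograph each loaded mesh, and check for larvae still stuck to it afterwards. With true counts of 100, chance would account for only about ten points either way. The final count may also mislead, because vitrified larvae can apparently break into pieces that look and swim like small, normal larvae. Before trusting your best meshes, compare swimmer volumes with same-age untreated larvae, using photographs with a scale. If they are clearly smaller, treat those percentages as upper limits.

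Timing comes third. Extra seconds in full-strength cryoprotectant add toxicity, while a pause in air before warming lets ice grow. Time each mesh individually, keep the nitrogen beside the warming dish, and submerge the mesh in one movement, in under a second. If you reused one dish of sucrose, switch to fresh aliquots at a checked temperature. Your results don't decline steadily, but if they are listed in order, they do alternate low and high. Did you process them in pairs, with one waiting?

To separate these, first dispense six aliquots your usual way and count them. Then run three meshes as before, three sparsely loaded and carefully blotted, and three taken through every step except cooling, all counted and in mixed order. Scatter without cooling implicates exposure or handling, whereas tighter results on sparse meshes implicate loading. If only cooled meshes vary, however they are loaded, film the transfers to look for delays. Should those be consistent, your solution may be barely vitrifying, so try slightly longer equilibration or more cryoprotectant, with a toxicity control.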